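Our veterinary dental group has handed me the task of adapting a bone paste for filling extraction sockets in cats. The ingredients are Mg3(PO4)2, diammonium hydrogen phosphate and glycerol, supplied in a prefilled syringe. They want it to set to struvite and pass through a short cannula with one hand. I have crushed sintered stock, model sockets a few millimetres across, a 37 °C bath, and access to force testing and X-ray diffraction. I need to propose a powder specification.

My first thought was to grind everything fine for such a small cavity. But this paste must draw all its water from the socket, and fines seem to impede that by tightening pores and forming a hard surface layer. I could end up with dittmarite, which binds one water, and almost no struvite, which binds six. Conversion would probably be no better, and I cannot count on small sockets to prevent this.

So my base will be coarse. I will sieve below 355 µm, dry-mill for around an hour, and look for a median near 13 µm by laser diffraction in isopropanol.

For the cannula, I will make a separate 3–4 µm batch by milling in ethanol and drying, then try a 3:1 coarse-to-fine mixture. That should inject more easily than either grade, probably because tighter packing leaves more glycerol free. Every candidate gets 20% salt by powder mass and a powder-to-liquid ratio of 2.95 g/mL. I will record plateau force through the actual syringe and cannula, since emptying the barrel says little about effort. Fines should also improve cohesion when wet, but at the expense of struvite, so the lowest acceptable share wins.

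I will remove specimens on days three and seven for Rietveld analysis of struvite, dittmarite, newberyite and unreacted Mg3(PO4)2. Some dittmarite may persist despite the longer soak. Because crystal water distorts weight comparisons, I will divide each fraction by its molar mass and calculate conversion as P/(P + 3R), with P the total product moles and R the unreacted moles.

Clinic syringes sit in drawers, so I will dry the ingredients, seal the packs, and look for stiffening and dittmarite over a few months.

My proposal will remain provisional until those checks are done. The guidance comes from a single recipe, the water explanation is unconfirmed, and grinding also affects crystallinity. I will make no claims about powder above 13 µm, water-mixed versions, or better healing from extra struvite.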